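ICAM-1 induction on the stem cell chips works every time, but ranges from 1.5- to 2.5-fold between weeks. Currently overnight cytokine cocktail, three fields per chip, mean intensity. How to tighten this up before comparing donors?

My best bet is that much of the spread comes from the measurement. Resting ICAM-1 is patchy, and small changes in that denominator or its background move the ratio considerably. Plot raw control and stimulated intensities by week first: wandering controls suggest background or baseline activation, while wandering stimulated values suggest dosing. If both move together, suspect staining or illumination.

1. Improve the imaging. Take eight to ten preset fields, or tile the membrane, with fixed, unsaturated settings. Subtract background from a no-primary control and measure median intensity per cell. Keep the antibody lot and staining times constant.
2. Standardise the stimulus. Replace "overnight" with an exact time, such as 18 hours, and use single-use cytokine aliquots from one lot, stored with carrier protein. Titrate once and work as near the plateau as an intact monolayer allows, unless donor sensitivity is your question. Combined TNF-α, IL-1β and IFN-γ can cause cell loss in some serum-free iPSC brain endothelium at just 50 to 100 pg/mL each, so start around 1 pg/mL and check coverage and nuclear counts.
3. Match the cells. Fix passage, seeding density, days at confluence and time since feeding, as these affect resting expression.

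Reimaging one stored set more extensively will quickly show how much is sampling noise. If imaging remains noisy, use flow cytometry on parallel wells.

Some weekly variation will remain, so run donors side by side with a banked reference line, using three chips per condition and at least three differentiations. Analyse log intensities with week as a block and differentiation as the replicate.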